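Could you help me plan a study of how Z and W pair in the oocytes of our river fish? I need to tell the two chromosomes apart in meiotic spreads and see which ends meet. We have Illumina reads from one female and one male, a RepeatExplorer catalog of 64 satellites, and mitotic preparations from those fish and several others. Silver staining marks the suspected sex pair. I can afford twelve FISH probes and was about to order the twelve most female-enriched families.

That order could leave you with several autosomal markers and nothing to orient Z against W. The female/male ratio is approximately R = (A_female + Z + W) / (A_male + 2Z), where A is a family's total autosomal amount and Z and W are its amounts on those chromosomes. A large A hides W enrichment. Equal blocks on opposite arms, just the landmarks you need, give no bias. Even your top ratio, with megabases of excess behind it, could reflect an autosomal cluster that differs between two fish.

1. Normalize abundances to library size and calculate R.
2. Spend at most six probes on families with R ≥ 2, no male reads or R < 0.75, taking the most abundant in each direction first. Keep those with R ≥ 2 or no male reads eligible even below 0.02% of the genome. Their counts are noisy, but they may be exclusive to W.
3. Choose at least six regardless of R. Begin with families known from sex chromosomes in relatives, then those sharing a supercluster with ribosomal DNA, which your silver staining makes especially attractive.
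4. Complete that share with clearly tandem families, including both the most abundant and some at roughly 0.1–0.25% of the genome. The top few may distinguish the pair or merely label every centromere, so test them.
5. Hybridize mitotic spreads from several fish of each sex, including the sequenced two. Record arm, position, site number and intensity. Check consistency, since Z sites can vary too.
6. Orient probes that mark both chromosomes by two-color FISH with a second marker. Take the validated combinations to your oocytes and score which ends associate.

The split and abundance guides are judgment calls based on limited evidence, especially for rare families. A barely differentiated pair may have no diagnostic satellite, so finish the mitotic checks before using your meiotic material.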